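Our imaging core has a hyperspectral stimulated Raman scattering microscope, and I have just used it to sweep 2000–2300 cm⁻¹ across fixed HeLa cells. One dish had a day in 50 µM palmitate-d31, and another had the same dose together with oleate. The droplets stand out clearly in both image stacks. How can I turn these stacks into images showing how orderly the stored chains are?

Stimulated Raman probes the same C–D vibration as spontaneous Raman, so the choice of reference material matters just as much. Droplets given only palmitate can show an ordered band that palmitate-d31/oleic acid blends fail to mimic, even though those are the fats you supplied. Mixtures of DPPC-d62 and DOPC reach from almost that extreme through to fluid droplets.

Make seventeen dried spots, evenly spaced from 0 to 8 parts DOPC per part DPPC-d62. Sweep them at room temperature with your cell settings, since spectral resolution affects the apparent width. Remove slopes, normalize, and interpolate to get a template y(x) for any ratio x. Discard dim pixels, then solve by least squares:

signal = αy(x) + β(background) + γ(wavenumber) + δ, with α, β ≥ 0.

Color the images by x. Palmitate-only droplets should look like almost neat DPPC-d62, and oleate should move them higher. Give little weight to differences near the top.

This calibration needs validating on your instrument. Check that replicate spots agree, that low ratios are distinguishable, and that both dishes fit without systematic residuals.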